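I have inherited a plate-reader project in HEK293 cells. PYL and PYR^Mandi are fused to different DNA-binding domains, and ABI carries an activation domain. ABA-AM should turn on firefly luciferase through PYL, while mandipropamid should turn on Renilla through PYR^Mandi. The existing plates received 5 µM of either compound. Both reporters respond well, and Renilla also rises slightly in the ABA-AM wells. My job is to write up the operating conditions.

A quick write-up would dismiss that Renilla rise as background and call the switches independent. Yet PYR^Mandi can still respond weakly to micromolar ABA-AM, even alongside PYL. I expect no matching activation of PYL by mandipropamid.

I'll read both reporters against vehicle for each compound, including cells lacking PYR^Mandi, and then dilute ABA-AM until Renilla is acceptably quiet while firefly remains useful. I'll try 200 nM, where unintended binding should be under a tenth. That estimate has thin support and concerns binding rather than transcription, so my own dilution series decides.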